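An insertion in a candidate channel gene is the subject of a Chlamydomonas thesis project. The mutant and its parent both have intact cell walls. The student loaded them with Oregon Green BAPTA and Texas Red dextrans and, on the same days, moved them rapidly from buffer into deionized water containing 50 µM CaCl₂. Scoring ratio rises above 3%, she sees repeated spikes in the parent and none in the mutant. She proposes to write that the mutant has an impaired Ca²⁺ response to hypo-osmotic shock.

**1. Is there a reason to distrust the straightforward reading?**

Her design gives none. A flat trace is misleading when a mutation sits in a wall-deficient background, because that background may fail to spike on dilution whatever the gene does. Here both strains are walled. The parent's activity also shows that the shock and scoring rule are adequate. She can treat this as a normal comparison of mutant and parent, and her reading is appropriate.

**2. How should she turn the recordings into a reportable result?**

She should first apply identical inclusion rules to both strains, keeping cells that were motile after two hours of recovery and visible in both colours. Next she should outline the cell bodies without the flagella, which fire on their own, and compute green divided by red for every frame. Each trace gets light Savitzky-Golay smoothing, using five points and a quadratic fit, before division by its asymmetric least squares baseline. A cell is a responder if the result tops 1.03 for at least two frames in a row during the first minute. Running the same rule before the shock estimates how often noise qualifies.

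She should then give each strain's responding fraction with a confidence interval and show that the difference holds across independent cultures. When none of n cells responds, the 95% upper bound is about 3/n, so a responsive minority remains possible.

**3. What routine work would connect the defect to the gene?**

She should confirm, as for any negative imaging result, that the indicator in the mutant can report a rise. Raising external Ca²⁺ to 10 mM, which normally provokes spikes, is informative if the cells respond. She should then restore an intact copy of the gene and repeat the same shock beside the parent. Recovery of spiking would tie the defect to that gene. She has no need to change strain background.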